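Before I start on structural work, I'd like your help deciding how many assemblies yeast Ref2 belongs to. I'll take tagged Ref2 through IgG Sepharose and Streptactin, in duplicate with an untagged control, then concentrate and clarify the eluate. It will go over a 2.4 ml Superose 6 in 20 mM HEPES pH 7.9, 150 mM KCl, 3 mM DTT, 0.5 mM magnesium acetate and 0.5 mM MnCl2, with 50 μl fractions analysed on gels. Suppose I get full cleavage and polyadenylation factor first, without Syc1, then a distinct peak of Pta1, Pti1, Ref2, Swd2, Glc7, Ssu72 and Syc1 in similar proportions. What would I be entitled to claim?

You could claim that Ref2 belongs to at least two separable assemblies: full cleavage and polyadenylation factor (CPF), and a smaller complex of Pta1, Pti1, Ref2, Swd2, Glc7, Ssu72 and Syc1, which corresponds to APT. They share six subunits, and Syc1 distinguishes the smaller one.

The natural question about a later peak is whether it is simply a piece of CPF that fell off during purification or concentration. Syc1 answers that. A fragment of your CPF would contain only subunits found in that CPF, whereas your second peak has a protein that the first lacks, in amounts similar to its partners. Substantial breakdown would instead give the six shared subunits with little or no Syc1.

The rest of the design supports this reading. Both species come through two affinity steps by way of Ref2, the untagged control identifies proteins that stick to the resins, and the duplicate tests reproducibility. Seven proteins rising and falling together in a distinct peak are good evidence for a stable complex. Confirm the band identities by mass spectrometry as usual.

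Keep the words "at least", because rare or weakly bound assemblies may not survive purification. Similar band intensities are consistent with roughly equal stoichiometry, while exact copy numbers need a mass measurement. For the structural work, pool the two peaks separately and treat them as different complexes.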